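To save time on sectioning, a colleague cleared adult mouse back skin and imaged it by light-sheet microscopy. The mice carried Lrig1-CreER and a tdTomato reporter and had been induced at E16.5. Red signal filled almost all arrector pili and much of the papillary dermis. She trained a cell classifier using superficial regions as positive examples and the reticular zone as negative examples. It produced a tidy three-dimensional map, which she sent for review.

The nearly complete superficial labelling is the telling detail, because it indicates efficient recombination. Under those conditions the trace extends into reticular fibroblasts, is plentiful in the dermal sheath, and includes a few Sca1+ cells in the adipocyte layer. It takes sparse induction to restrict it mostly to arrector pili and dermal papilla. Changing the microscope does not change this biology.

Her negative training set therefore probably contains truly labelled cells. The classifier may have learned to erase them, making the tidy boundary a product of its training.

She should retrain with negative examples from uninduced skin, cleared identically and imaged at matching depths. Positive examples should include verified red cells from every layer. She should also segment follicle sheaths separately, so that they are not confused with fibroblasts between follicles.

To validate the map, she can stain sections from the same mice and calculate the share of PDGFRα+ cells carrying tdTomato in each compartment. This check matters because the expected distribution comes mostly from limited work on sections and supplies no fixed reticular percentage.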